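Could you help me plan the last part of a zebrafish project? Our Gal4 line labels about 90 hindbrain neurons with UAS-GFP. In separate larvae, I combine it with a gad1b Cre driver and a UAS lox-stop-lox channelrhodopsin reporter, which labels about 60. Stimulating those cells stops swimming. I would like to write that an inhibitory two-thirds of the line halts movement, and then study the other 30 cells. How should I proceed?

Hold back both the two-thirds and the 30. Your second genotype uses a different reporter and may label neurons that were never among the 90. In flies, such supposed subsets can total almost double the parent, but the evidence is limited and your fish need their own check.

Start with the measurement that answers your question. Run in situ hybridisation for gad1b in the UAS-GFP larvae. In each fish, divide double-positive cells by all GFP cells. The GFP cells lacking gad1b are your remainder.

Next, count the parent and each major transmitter intersection, including the glycinergic one, under matched conditions. A sum exceeding the parent beyond counting error indicates overlap or outside cells, while a match could hide offsetting errors. Use transmitter markers to assess purity and overlap, and suspect outside labelling if exclusive classes still exceed 90. Compare positions, projections and brightness, and check larvae lacking Cre for leak.

Meanwhile, report each count with its genotype, spread and sample size. Attribute the stopping to the Gal4/gad1b intersection, acknowledging that outside cells could contribute.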